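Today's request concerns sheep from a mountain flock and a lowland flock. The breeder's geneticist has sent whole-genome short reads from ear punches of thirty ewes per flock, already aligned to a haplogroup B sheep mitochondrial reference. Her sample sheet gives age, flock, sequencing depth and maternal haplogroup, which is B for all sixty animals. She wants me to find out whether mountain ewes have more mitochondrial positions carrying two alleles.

Before reusing her alignments, I should ask whether the reference favours either flock. Apparent heteroplasmy can climb when animals come from a deep maternal lineage other than that of the reference, and neither generous coverage nor strict filters reliably prevent it. Had one flock been largely of a distant haplogroup, I would have remapped those ewes to a sequence from that haplogroup first.

The sheet settles it, because every ewe is B, like the reference. Living at different altitudes does not put the flocks in different maternal lineages, and a second reference has nothing to correct.

So I will keep the alignments. From deduplicated, properly paired primary reads with mapping quality above 30, I will count coding sites with a minor allele fraction of 0.15 or more, using minimums of 20 for base quality and five for depth. Then I will compare flocks by rank test, with and without outliers. The ordinary cautions about contamination and nuclear copies belong in my reply, but the comparison can proceed as requested.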